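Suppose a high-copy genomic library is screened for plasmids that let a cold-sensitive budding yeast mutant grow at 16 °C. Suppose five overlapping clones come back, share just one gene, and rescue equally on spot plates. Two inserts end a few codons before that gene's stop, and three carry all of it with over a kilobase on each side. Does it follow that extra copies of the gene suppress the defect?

Start from how clones arise. Genomic fragments end at arbitrary sites, so a cut inside a gene lets translation continue into the vector. The resulting tail can make a non-suppressor rescue, as is known for yeast Sgv1. That route requires a junction within the coding sequence. Three of these clones have none, so translation ends at the native stop and yields wild-type protein. They rescue as well as the clipped clones, so rescue needs no tail. Assuming the shared gene accounts for the shared rescue, conclude that it is an ordinary dosage suppressor.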